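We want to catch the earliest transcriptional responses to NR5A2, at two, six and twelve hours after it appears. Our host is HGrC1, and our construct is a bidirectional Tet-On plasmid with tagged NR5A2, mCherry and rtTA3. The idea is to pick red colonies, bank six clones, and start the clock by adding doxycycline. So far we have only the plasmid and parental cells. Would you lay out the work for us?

First find out whether you will have a true time zero. HGrC1 was immortalized using Tet-Off, and fluorescence-picked clones with this kind of vector can express their transgene with no doxycycline added. The Tet-Off activator tTA is the likely reason, since it binds the same operators as rtTA3 and needs no drug. Choosing red colonies might also enrich for leaky insertions. How near the baseline comes to full activation is unsettled, so you need to measure it.

1. Pilot the plasmid before picking colonies. Split transfected cells between medium with no doxycycline and medium with about 1 μg/mL, using tetracycline-free serum throughout. Keep untransfected cells for background.

2. After 48 hours, measure mCherry and tagged NR5A2. Examine the untreated signal as well as the fold change, since normalizing it to one makes an active promoter look like a silent one. Be prepared for doxycycline to move expression either way or not at all.

3. In parallel, give parental cells a Tet reporter that lacks rtTA, together with a constitutive transfection marker. Culture them for 48 hours in the same two media. A strong signal that doxycycline suppresses indicates tTA. A signal it fails to suppress suggests leak. Little signal in either medium, despite good transfection, argues against tTA.

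4. If the pilot gives a low baseline and strong induction, make your clones and repeat the measurement on each before banking it. Integration site and activator levels may well alter the result. A clone that measures off without the drug and strongly on with it is usable regardless of its ancestry.

5. If the baseline is high, postpone cloning. Comparing continuously expressing clones with an mCherry-only line cannot reveal the first hours of a response. Screen for tight clones if the reporter shows no tTA activity. Otherwise, try a tTA-free host or an unrelated switch such as cumate, and verify its off state before starting the time course.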